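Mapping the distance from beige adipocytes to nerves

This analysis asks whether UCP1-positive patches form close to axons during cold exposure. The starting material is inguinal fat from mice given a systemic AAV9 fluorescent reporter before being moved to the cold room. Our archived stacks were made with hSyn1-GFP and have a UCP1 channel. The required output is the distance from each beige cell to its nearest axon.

The green channel records only axons whose neurons took up the vector and used its promoter. In inguinal fat, hSyn1 can leave tyrosine hydroxylase (TH)-positive and CGRP-positive fibres dark, despite widespread synapsin expression. Every missed neighbour can inflate a nearest-axon distance.

1. Hold off measuring archived stacks, and stain leftover tissue for TH and CGRP. Anti-GFP alone will not restore the missing network.
2. Label new animals with AAV9-EF1α-GFP, using 1e12 vector genomes retro-orbitally and a four-week wait. This promoter covers both populations and gives less adipocyte fluorescence than CAG.
3. Image GFP, TH and CGRP with UCP1, because counterstains distinguish axons from other labelled cells. Saline controls reveal autofluorescence.
4. Measure the GFP-positive share of each population in bundles, perivascular regions and parenchyma. Support for this promoter choice is qualitative and varies among laboratories, so it needs local confirmation.
5. Calculate distances to counterstained axons wherever reporter coverage is incomplete, since gaps would otherwise look like nerve-free tissue. Call fibres TH-positive rather than sympathetic, as some sensory neurons share that marker.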